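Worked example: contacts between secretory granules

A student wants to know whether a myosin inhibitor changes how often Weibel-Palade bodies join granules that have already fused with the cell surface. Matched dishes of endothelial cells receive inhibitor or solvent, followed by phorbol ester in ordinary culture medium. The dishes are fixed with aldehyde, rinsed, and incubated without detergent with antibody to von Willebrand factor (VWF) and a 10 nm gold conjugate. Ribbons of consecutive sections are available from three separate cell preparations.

Gold-marked profiles arise because exocytosis connects the inside of a granule to the medium. In unpermeabilised cells, the label reaches VWF in these open granules but cannot enter closed ones. When a further granule fuses with an open one, the two appear as adjoining compartments.

Before counting, establish when the antibody was applied. Antibody present during stimulation holds VWF at the exit site. It may do little alone, yet strongly increase cumulative fusion alongside a treatment that slows release, probably because retained cargo delays clathrin-mediated retrieval. Experiments of that kind need treatment and solvent tested both with and without antibody. Here, fixation stopped membrane traffic before any antibody arrived. The two existing groups are therefore sufficient, and the standard analysis applies.

1. Conceal the identity of the grids and select cells by systematic random sampling, so that striking clusters are not favoured.
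2. Identify every gold-labelled, fused granule in the sampled regions. Follow each through the ribbon and count it once.
3. Record whether its membrane clearly touches another granule in any section. Mere proximity does not qualify, and a single section can miss a contact above or below its plane.
4. For each dish, calculate the contact fraction as fused granules with a contact divided by all fused granules scored.
5. Calculate inhibitor minus solvent for each preparation. Show all three differences, together with their mean and confidence interval. Granules from one dish are not independent replicates.

Roughly one event in ten is cumulative in control endothelial cells given phorbol ester. This guide rests on limited evidence, so the student should rely on the matched solvent dishes for the baseline.

A consistent difference is properly assigned to the inhibitor. The report should note that contact is an indirect measure of fusion, and that the comparison does not reveal the mechanism, which could include an effect of the inhibitor itself on cargo release or membrane retrieval.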